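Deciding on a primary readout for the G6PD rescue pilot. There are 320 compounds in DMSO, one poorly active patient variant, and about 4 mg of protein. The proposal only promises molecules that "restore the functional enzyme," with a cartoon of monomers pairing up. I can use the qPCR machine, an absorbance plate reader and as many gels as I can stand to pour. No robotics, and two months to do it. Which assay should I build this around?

Build it around enzyme activity, following NADPH at 340 nm. That directly tests "restore the functional enzyme," whereas a compound can increase dimer or melting temperature while inhibiting catalysis. Even at 100 ng per well, a thousand wells use only 0.1 mg.

1. Spend two weeks establishing conditions. Start with 100 µL of 50 mM Tris pH 8, 5 mM MgCl2 and 0.01% Triton X-100. Keep G6P and NADP+ near the variant's Km values, since excess can hide rescue, and choose an enzyme amount giving ten minutes of linear signal.

2. Find out whether the variant is unstable. If it is, preincubate with compounds at 37 to 45°C for long enough to halve untreated activity, so stabilizers score too. Otherwise use 30 minutes at room temperature.

3. Screen at 20 µM and no more than 1% DMSO. At 80 compounds per plate, that is four plates, easily handled with a multichannel and repeated another day. Fill the remaining wells with DMSO-treated variant, wild type and enzyme-free blanks, aiming for Z′ above 0.5. AG1, a reported activator, is worth including, but may not work on your variant.

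4. Score slopes, which are less affected by compound color than endpoints. Take forward compounds more than three SDs above the DMSO control in both runs.

5. Confirm with eight-point dose responses from fresh powder, including wells without enzyme and without G6P. Report percent of wild-type activity as well as fold improvement, since doubling almost nothing is still very little.

Keep the last three weeks for mechanism. Run thermal shifts on the qPCR machine and native or crosslinking gels on the best five to ten hits, which is where you test the cartoon. More dimer need not mean rescue: severe variants can already form a distorted, inactive dimer that persists as a slower band when run unheated on SDS gels, where wild type mostly dissociates. This varies between labs, so compare your untreated variant with wild type first.

I would make thermal shift the primary only if activity stays too close to background with more enzyme. At 2 µg per well, duplicates cost about 1.5 mg with controls, and hits would still need an activity test.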